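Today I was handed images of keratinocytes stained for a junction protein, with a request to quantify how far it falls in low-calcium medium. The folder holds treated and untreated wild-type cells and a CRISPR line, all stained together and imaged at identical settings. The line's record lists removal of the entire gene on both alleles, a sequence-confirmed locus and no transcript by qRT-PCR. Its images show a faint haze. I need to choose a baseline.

Ordinarily I would subtract the knockout's intensity, and the flaw in that is that some knockouts still make protein. When an edit only destroys the start codon or shifts the frame just after it, the mRNA can survive and be translated, probably from a later in-frame ATG. The supposed blank might then hold up to about a tenth of the normal amount, though that figure is based on a single protein. With such an allele, I would first want a comparison with an independent null.

This line, however, has lost the entire gene on both alleles. The locus has been checked, and the transcript is absent. Ribosomes have no message on which to start, so I already have the null, and its haze is background.

I will go ahead as usual. After checking for saturation, I will measure the deletion line's mean intensity, N, and subtract it from the treated mean, T, and the untreated mean, U. For each replicate, I will report (T − N)/(U − N) as the fraction remaining in low calcium.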